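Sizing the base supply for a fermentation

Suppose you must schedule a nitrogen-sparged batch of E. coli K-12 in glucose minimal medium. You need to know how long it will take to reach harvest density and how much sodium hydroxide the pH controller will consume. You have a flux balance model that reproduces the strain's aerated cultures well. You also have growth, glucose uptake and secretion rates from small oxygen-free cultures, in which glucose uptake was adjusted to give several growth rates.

Both answers depend on how glucose is divided between cells and acids, so begin by replacing the model's ATP maintenance. This flux is J = NGAM + GAM × μ, where μ is growth rate and NGAM and GAM are the non-growth-associated and growth-associated costs.

Fitted J absorbs any ATP the model believes is made but cannot account for, probably including some from overestimated respiratory efficiency. It reaches about 70 mmol/gDW/h in fast aerobic growth, but anaerobically it is about 20 and nearly independent of μ. Simply closing oxygen can therefore underpredict fast growth by roughly a third to a half. You would schedule too long a run and budget too much base.

1. Set aside the acetate, ethanol and formate rates for validation.
2. Close oxygen uptake. For each culture, fix growth and succinate secretion at their measured values, using measured biomass composition if available.
3. Remove the old maintenance terms, then adjust a single ATP drain, J, until minimum glucose uptake matches the measurement.
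4. Regress J on μ, fitting both intercept and slope. Accept a slope near zero. Rescaling the aerobic line would preserve the wrong shape.
5. Make the intercept the maintenance reaction's lower bound. Put the slope in the biomass reaction, changing ATP, water, ADP, phosphate and protons together while preserving ATP used as a building block.
6. Compare predictions with the reserved rates. Findings differ between laboratories, so this check matters. Fast-growth ATP production should also be near 35 mmol/gDW/h, the cost of precursors plus four ATP per polymerized amino acid.

Now simulate the batch. Exponential growth from biomass X₀ to X takes ln(X/X₀)/μ. Base demand is approximately the biomass formed multiplied by the specific net proton secretion rate and divided by μ. Refit if the substrate or growth limitation changes.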